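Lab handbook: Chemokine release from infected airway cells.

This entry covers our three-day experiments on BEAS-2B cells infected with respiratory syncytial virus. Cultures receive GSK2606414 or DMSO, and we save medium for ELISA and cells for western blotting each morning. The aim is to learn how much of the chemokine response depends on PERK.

1. Lyse mock, infected and thapsigargin-treated cells, with and without drug, at every ELISA time. Selectivity on day one may not last.

2. Always probe phosphorylated and total IRE1α beside PERK and a loading control. In Zika-infected A549 cells, the drug spares phospho-IRE1α on day one but partly lowers it on days two and three. That evidence is narrow, so establish the direction and timing in our cells.

3. Confirm inhibition by loss of PERK's upper band. ATF4 and spliced XBP1 cannot replace sensor blots, because they can fade while phosphorylation persists.

4. Calculate R as phosphorylated over total IRE1α, and percent inhibition as 100 × (1 − R with drug / R with DMSO). Examine totals too, because their loss inflates R.

5. Test paired log ratios from at least three independent experiments, day by day, since pooling can hide a late change.

6. If IRE1α responds, titrate at that time and read both sensors. A selective dose may not exist. In that case, report both effects and test attribution by depleting PERK.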